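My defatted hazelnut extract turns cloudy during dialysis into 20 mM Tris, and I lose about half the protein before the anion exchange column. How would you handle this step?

Most likely your globulins are precipitating as the salt leaves. Hazelnut 11S (Cor a 9) and 7S (Cor a 11) are poorly soluble at low ionic strength, especially in the cold. I would dialyse into 20 mM Tris, pH 8.5, with 100 mM NaCl, keeping protein around 1 to 2 mg/mL. Spin, filter, load onto a Q column in the same buffer and elute with a gradient to 0.6 M NaCl. Keep the flowthrough, since Cor a 8 and some 2S albumin may be there.

To check, resuspend some pellet in buffer with 0.5 to 1 M NaCl at room temperature. If it clears, low salt was the cause and the protein is recoverable. Also measure the pH inside the bag, since anything approaching 5 to 6 favours precipitation and calls for more buffer changes. A brown, insoluble pellet suggests skin phenolics, so peel the kernels and extract with 2% PVPP. A floating haze is residual fat and needs another defatting.

Run pellet and supernatant on a gel first, because if your target stays soluble, this is a free purification step. If it needs more salt than the column tolerates, use size exclusion in 0.5 M NaCl instead.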